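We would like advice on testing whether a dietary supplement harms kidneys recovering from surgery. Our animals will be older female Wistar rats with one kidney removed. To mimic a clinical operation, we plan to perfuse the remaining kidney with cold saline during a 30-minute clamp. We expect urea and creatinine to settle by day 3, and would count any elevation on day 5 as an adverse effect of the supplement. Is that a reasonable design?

Urea and creatinine can stay raised through about day 5 after a cold saline flush with no supplement at all. In young male F344 rats, that procedure injures the kidney more than clamping alone, after which recovery is under way by about day 3. The extra vessel surgery may play a part. Your rule could therefore blame the supplement for procedural damage.

Start instead with histidine-tryptophan-ketoglutarate (HTK) solution at 4 °C, which in those males gives a smaller urea rise than saline over the first three days. Results differ between labs, and your rats differ in age, sex and strain, so check the response first.

In unsupplemented animals, compare cold HTK, cold saline and vessel incision and repair without flushing, alongside sham and clamp-only groups. Equalize ischemia times and flush pressures. Measure both markers at baseline and on days 1, 3 and 5, and score necrosis blind on days 3 and 5.

Drop the fixed day 5 rule, and judge the supplement against unsupplemented rats given the same surgery and flush.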